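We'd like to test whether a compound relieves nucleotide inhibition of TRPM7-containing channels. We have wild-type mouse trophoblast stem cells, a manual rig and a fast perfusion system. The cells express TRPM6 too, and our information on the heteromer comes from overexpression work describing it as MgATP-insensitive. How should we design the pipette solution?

Be careful about inferring a lack of regulation from cells packed with a protein. Excess can obscure a switch, as when a bacterial sensor's overabundant activator turns on transcription without its chemical cue. Taking the heteromer's reported insensitivity at face value, you might abandon suitable cells, or add so much MgATP that little current remains.

Your cells do respond, although the discrepancy is unexplained. Their own TRPM6 only about doubles the IC50, from 1.5 to 3.2 mM, and 5 mM leaves roughly 30%. Use about 3 mM, where half the current remains and there is room to see relief. Interleave nucleotide-free controls at the same free Mg2+, and measure at +80 mV after about 400 seconds. Relief should bring the ratio between the two solutions closer to one.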